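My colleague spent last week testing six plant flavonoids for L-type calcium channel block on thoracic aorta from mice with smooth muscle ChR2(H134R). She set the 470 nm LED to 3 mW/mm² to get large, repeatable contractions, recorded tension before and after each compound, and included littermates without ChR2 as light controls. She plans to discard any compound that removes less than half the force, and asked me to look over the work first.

At 3 mW/mm², even a perfect blocker could fail her cutoff. Such light apparently lets enough calcium through ChR2 to bypass L-type channels, and it also alkalinizes the cells. Her littermate controls reveal neither effect. She should record force against intensity, from 0.01 to 7 mW/mm², with and without 1 µM nifedipine, then retest the flavonoids on fresh rings where nifedipine removes at least 95% of contraction. Unless she verifies stable intracellular pH, she should also stay at or below 0.1 mW/mm². Nothing should be discarded yet.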